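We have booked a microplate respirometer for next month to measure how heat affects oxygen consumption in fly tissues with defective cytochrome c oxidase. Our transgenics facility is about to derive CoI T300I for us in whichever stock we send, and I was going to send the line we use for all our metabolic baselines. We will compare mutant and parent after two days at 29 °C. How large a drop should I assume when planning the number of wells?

Assuming any drop now could leave you concluding that a lethal allele barely affects metabolism. T300I's severe phenotype requires an otherwise innocuous mitochondrial variant, CoIII leucine 109. Your baseline line probably encodes proline, as most stocks and the tested w1118 do, which leaves mutant lifespan and ATP essentially normal.

Have your candidate cultures' mtDNA coding regions sequenced before shipping anything. Send the one closest to the original mutant, with homoplasmic leucine, and specify that it must supply the females in every cross. Confirm both residues on delivery, then estimate the drop from a pilot plate.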